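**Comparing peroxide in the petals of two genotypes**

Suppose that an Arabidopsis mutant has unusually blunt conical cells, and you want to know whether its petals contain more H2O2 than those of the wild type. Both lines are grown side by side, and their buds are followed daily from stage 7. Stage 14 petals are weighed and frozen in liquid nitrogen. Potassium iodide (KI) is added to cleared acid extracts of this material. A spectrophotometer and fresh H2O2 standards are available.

The meaning of an experiment involving KI depends on when the iodide meets the tissue. Given to living buds over several days, it can lower H2O2 while raising the superoxide signal, so a resulting phenotype cannot be credited to H2O2 loss alone. Laboratories have had mixed results with that response, and anyone treating buds should check it with dihydroethidium.

Here, the petals finished developing without added iodide. KI meets only an acid extract, which has no living cells to adjust their reactive oxygen species. It serves as a detection reagent: H2O2 oxidizes iodide to iodine, which forms light-absorbing triiodide. The ordinary assay is appropriate, and no superoxide stain is required.

1. Keep several independent petal pools per genotype, each from different plants, and record their fresh masses.
2. Grind each frozen pool in ice-cold 0.1% (w/v) trichloroacetic acid, using the same volume per unit mass.
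3. Centrifuge at 12,000 × g for 15 minutes at 4 °C and retain the supernatant.
4. Mix one volume of supernatant with one volume of 10 mM potassium phosphate buffer, pH 7.0, and two volumes of fresh 1 M KI.
5. Prepare H2O2 standards, including a zero, in the same acid and treat them identically. For each extract, also prepare a colour blank with water in place of KI.
6. Incubate all mixtures in darkness for the same length of time, then read absorbance at 390 nm.
7. Subtract the blanks and obtain concentrations from the standard curve. Dilute and repeat any sample above its linear range, and check recovery by spiking a spare aliquot with H2O2.
8. Calculate content as extract concentration × extract volume ÷ fresh mass, allowing for any extra dilution.

Compare the genotypes using pools as replicates. Other oxidants and reductants in extracts can affect the colour, so treat the values as estimates. With similar recovery in both lines, a higher mutant value supports the straightforward conclusion that its petals contain more H2O2.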